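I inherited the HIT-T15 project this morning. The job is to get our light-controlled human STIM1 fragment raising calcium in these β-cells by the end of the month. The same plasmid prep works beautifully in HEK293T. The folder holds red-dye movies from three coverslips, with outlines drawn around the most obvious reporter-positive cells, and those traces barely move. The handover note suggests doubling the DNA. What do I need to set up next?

I should put human Orai1 on the actuator's transcript and compare that with the actuator alone, across all brightness levels. With only their endogenous Orai, these cells can respond less as actuator expression climbs, so doubling the DNA could make matters worse. Success in HEK293T doesn't protect me from that. Today I'll outline the faint cells too and plot (F − F0)/F0 near 100 seconds against reporter intensity. I expect a downward slope. If the added channel restores the bright cells and roughly flattens that plot, I'll use the paired construct.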